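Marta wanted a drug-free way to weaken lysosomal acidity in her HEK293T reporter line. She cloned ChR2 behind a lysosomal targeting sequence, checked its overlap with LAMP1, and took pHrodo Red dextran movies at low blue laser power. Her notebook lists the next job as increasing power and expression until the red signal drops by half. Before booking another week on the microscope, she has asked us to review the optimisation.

Most people would start as Marta did, with a proton-conducting channel, and then turn up the light. That is unlikely to deliver her drop. With V-ATPase running, ChR2 acidifies HEK293T lysosomes over roughly one to two and a half minutes, which brightens pHrodo. It alkalinises them only once the pump is blocked. Any dimming she forces with stronger light could simply be bleaching.

She should replace it with lysosome-targeted, mCherry-tagged NpHR3.0, a chloride pump that raises luminal pH without inhibitors. Her reporter should become lysosomal pHluorin, imaged with dim 488 nm light while she stimulates at 594 nm. Success will now appear as gradual brightening over one to three minutes.

She should divide background-subtracted intensity by its prestimulation value and choose the weakest illumination that gives a clear increase. Cells carrying only the tag and reporter must remain flat under identical light. Since the supporting evidence is modest, she should confirm the direction in her own line. Repeating her ChR2 recording with bafilomycin A1 would also be informative, as a reversal would implicate V-ATPase.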